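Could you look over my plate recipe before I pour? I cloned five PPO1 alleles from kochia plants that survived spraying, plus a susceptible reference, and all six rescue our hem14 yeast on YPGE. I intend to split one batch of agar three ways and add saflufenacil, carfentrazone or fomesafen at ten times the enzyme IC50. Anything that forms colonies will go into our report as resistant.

Your susceptible reference would probably form colonies too. Stopping yeast can take 200–600 times the enzyme IC50, and a shared batch is a poor fit because low pH helps saflufenacil but hinders carfentrazone.

Spend your first round on the reference alone. Make YPGE at pH 3 and pH 6, adding acid after autoclaving and cooling so that the agar sets. At both values, pour twofold series centered on 500 µM saflufenacil and 100 µM carfentrazone. Expect the former to work at pH 3 and the latter at pH 6, although the evidence is qualitative and your strain may differ. For each compound, adopt the combination that leaves almost no growth.

Then plate about four biological replicates of each allele, scoring them against herbicide-free plates of identical pH and DMSO content. All six strains should grow on those controls, and an empty-vector strain should not.

Fomesafen may leave the reference growing even at 500 µM at either pH, despite being a strong enzyme inhibitor. If so, report that test as uninformative and turn to purified enzyme or sprayed plants.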